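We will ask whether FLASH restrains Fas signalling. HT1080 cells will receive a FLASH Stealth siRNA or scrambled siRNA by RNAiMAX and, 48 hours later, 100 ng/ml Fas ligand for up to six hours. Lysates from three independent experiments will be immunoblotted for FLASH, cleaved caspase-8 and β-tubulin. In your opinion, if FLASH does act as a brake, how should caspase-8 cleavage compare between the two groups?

Fas ligand assembles a complex in which FADD recruits procaspase-8, allowing it to dimerise and cleave itself. Removing a brake on that process should speed up cleavage, provided the handling treats both groups alike.

The siRNA could also silence partly matching transcripts, which a scrambled sequence cannot control for. To mislead you, it would have to lower something like c-FLIP or Fas enough to rival the effect of losing FLASH. Stealth modification reduces sense-strand activity and innate immune stimulation, although guide-strand seed effects remain possible. Nothing here suggests that these would dominate, and a second, non-overlapping siRNA would secure the attribution. RNAiMAX can itself stress cells, but both groups receive it, and your zero-hour lanes will reveal any cleavage caused by transfection alone.

The other step I would watch is removing the medium. Apoptotic HT1080 cells detach, so aspirating and rinsing could discard the cells richest in cleaved caspase-8, particularly in the more sensitive group, while tubulin still looks even. That should matter little early on, but could shrink the difference by six hours. Pooling floating and attached cells avoids it.

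If FLASH is a brake, expect earlier and stronger caspase-8 cleavage in the knockdown cells, seen as more p43/p41 and p18 relative to β-tubulin, alongside a reduced FLASH band. Sample at roughly 0, 1, 2, 4 and 6 hours, because the controls may partly catch up later. That result would support FLASH restraining Fas signalling, whether directly or through its effects on gene expression.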